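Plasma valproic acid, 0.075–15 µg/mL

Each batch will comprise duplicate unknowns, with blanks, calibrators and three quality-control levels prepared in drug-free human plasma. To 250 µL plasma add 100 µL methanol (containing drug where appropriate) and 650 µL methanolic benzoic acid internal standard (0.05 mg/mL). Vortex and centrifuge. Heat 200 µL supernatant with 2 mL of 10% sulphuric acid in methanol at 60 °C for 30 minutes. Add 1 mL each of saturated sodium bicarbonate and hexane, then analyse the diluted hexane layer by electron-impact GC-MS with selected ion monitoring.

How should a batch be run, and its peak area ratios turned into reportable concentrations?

The calibration depends on standards and unknowns behaving alike. Hindered valproic acid and benzoic acid may esterify to different extents, but every tube contains the same plasma, methanol and acid, so the difference goes into the slope. Keep heating times uniform and tubes capped. The bicarbonate will not neutralise all the acid, but the neutral esters extract regardless.

Two things might not cancel. Plasma benzoate varies between people, but your internal standard equals 130 µg/mL of plasma, so even 1 µg/mL adds under 1%. Dosed subjects also have valproate glucuronide, which acidic methanol can convert to the measured ester. It is normally a small fraction of circulating parent drug, so it should matter little outside cases such as renal failure.

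Run the method as written, giving unknowns 100 µL of drug-free methanol. Express calibrators per 250 µL of plasma, so working solutions of 0.1875–37.5 µg/mL give your range. Inject a double blank, an internal-standard blank, at least six calibrators and a carryover blank, then unknowns interspersed with duplicate controls at each level.

Fit the valproate/benzoate area ratio against concentration, typically with 1/x² weighting, and calculate concentration as (ratio − intercept)/slope, with no further preparation factor. Require 75% of calibrators within 15% of nominal (20% at the lowest), and two-thirds of controls, including half at each level, within 15%. Report duplicate means, flagging results below 0.075 µg/mL as unquantifiable. Reassay anything above 15 µg/mL after dilution in blank plasma and multiply accordingly; therapeutic samples will need about tenfold.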